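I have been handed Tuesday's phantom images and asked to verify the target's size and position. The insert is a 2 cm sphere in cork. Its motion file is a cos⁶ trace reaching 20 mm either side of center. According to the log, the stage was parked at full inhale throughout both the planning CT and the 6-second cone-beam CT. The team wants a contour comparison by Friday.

What volume should I expect? If that trace had been playing during the fast scan, I would predict about 5 cc near exhale, although the sphere would sweep nearly 17 cc. With exhale-weighted motion, a target this size keeps its envelope through 10 mm amplitude and has abruptly lost most of it by 15 mm, because too few projections catch it along the rest of its path.

But the stage was parked. Every projection saw the sphere in the same place, so the amplitude in the file has no bearing on these images. I can treat this as an ordinary static comparison.

My reference is π × 2³/6, or about 4.2 cc. I will threshold both datasets at −600 HU, inspect the edges in a fixed lung window, and match the images on the phantom housing. Then I will record the volumes and the distance between their centers against our normal tolerances. A compact, dense ball at the inhale position is the correct result here, and I can report it as such.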